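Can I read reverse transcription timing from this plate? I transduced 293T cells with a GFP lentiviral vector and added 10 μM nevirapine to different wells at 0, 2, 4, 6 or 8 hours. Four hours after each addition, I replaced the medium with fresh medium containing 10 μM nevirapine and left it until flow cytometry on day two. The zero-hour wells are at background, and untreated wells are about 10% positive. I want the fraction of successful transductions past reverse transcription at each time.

Best answer: Yes, the standard calculation works. Timing becomes doubtful when an experiment depends on synthesis resuming after nevirapine is removed, because cDNA production can stay suppressed for hours. Your replacement medium contains the same dose, so the block is continuous and nothing needs to resume.

Subtract the zero-hour background from every value, divide by the corrected untreated value, and plot against addition time. This estimates the fraction already past the drug-sensitive step. The point where the curve crosses 50% is your half-time.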